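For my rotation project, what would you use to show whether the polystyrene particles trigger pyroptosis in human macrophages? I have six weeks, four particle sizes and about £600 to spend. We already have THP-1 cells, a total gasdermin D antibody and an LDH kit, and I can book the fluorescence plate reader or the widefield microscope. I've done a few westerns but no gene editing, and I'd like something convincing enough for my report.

I'd pair LDH release with a gasdermin D western, then test whether a caspase-1 inhibitor blocks both. Lysis, cleavage and rescue together make a convincing case without gene editing.

Differentiate the THP-1 cells with 50 ng/mL PMA for 48 hours, rest them for a day, and prime with 100 ng/mL LPS for three hours. Spend two weeks screening all four sizes by LDH at roughly 25, 100 and 400 µg/mL for 6 and 24 hours. Include untreated, LPS-only and full-lysis wells, with 10 µM nigericin for one to two hours as your positive control.

Then take the most active size through three independent experiments with and without 20 µM VX-765. Blot for the 31 kDa fragment, checking first with nigericin that your antibody detects it. Keep that LPS plus nigericin lysate on each gel and quantify only the band that lines up with it. THP-1 cells can show a second band just below during mycobacterial infection, and although particles may not do this, a well-run 12% gel should let you check. Include precipitated supernatant, since lysed cells lose protein.

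Buy VX-765, nigericin, LPS and propidium iodide first. Widefield images of ballooning cells taking up the dye make a good figure. If money remains, add an IL-1β ELISA, or MCC950 to test NLRP3 involvement.

Wash the particles if they come in azide or surfactant, and spike them into some full-lysis wells to check for LDH assay interference. If they kill without cleavage or rescue while nigericin behaves, that is a reportable result against canonical pyroptosis.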